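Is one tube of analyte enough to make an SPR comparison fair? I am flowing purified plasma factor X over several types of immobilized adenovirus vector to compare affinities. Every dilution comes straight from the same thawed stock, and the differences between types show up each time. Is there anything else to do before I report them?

**Best answer:** Repeat the measurements after inactivating any factor Xa. Plasma factor X can carry traces of this protease, which disturbs measurements on only some adenovirus types, so one tube can produce repeatable but false differences. Incubate the stock with the covalent inhibitor GGACK at 125 µM for 30 minutes on ice, dialyze into calcium-containing assay buffer, and recheck its concentration. Use it for every vector, on fresh surfaces. The evidence is anecdotal and the error's size and direction are unknown, so run mock-treated protein on separate fresh surfaces to see what changes.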